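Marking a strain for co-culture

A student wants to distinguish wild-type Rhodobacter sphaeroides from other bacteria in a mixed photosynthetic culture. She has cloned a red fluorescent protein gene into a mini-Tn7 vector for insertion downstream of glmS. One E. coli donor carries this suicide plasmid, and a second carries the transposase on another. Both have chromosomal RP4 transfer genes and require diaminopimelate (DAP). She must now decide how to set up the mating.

Mixing only these three strains can yield no colonies in wild-type R. sphaeroides. She should add a fourth, a DAP-requiring E. coli carrying the conjugal helper pEVS104. Although it looks redundant beside RP4 donors, the helper improves recovery, for unknown reasons. She should mate on DAP agar and select without DAP.

For substantially more integrants, she should first give the recipient a replicating pBBR1 plasmid constitutively expressing tnsABCD, since transient transposase expression is probably limiting. After mating in the transposon, she grows integrants without selection and patches for loss of that plasmid.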